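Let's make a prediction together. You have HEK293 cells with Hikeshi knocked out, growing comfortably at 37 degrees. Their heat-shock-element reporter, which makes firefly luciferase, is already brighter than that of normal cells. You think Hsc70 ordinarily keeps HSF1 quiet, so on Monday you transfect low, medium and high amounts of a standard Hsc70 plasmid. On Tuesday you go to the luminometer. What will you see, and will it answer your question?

Most of you said less light. I would bet on more. These cells have lost the carrier that takes Hsc70 into the nucleus, and making more cargo doesn't replace a carrier. So HSF1 carries on transcribing. Now, what does all that stranded chaperone meet in the cytoplasm? Your luciferase, a fragile protein that HSP70 helps to fold. Brightness is roughly how fast you make the enzyme times how long it works, and you may just have extended its working life.

To ask your question properly, attach a classical nuclear localization signal to Hsc70. Importins will then deliver it, and you should see dimming with dose. Put untargeted and export-tagged versions alongside, check their locations under the microscope, and rescue separately with Hikeshi. Divide each reading by a matched well expressing the same luciferase constitutively. Then measure an endogenous target such as DNAJB1, because real repression lowers its RNA too.

My bet rests on slim evidence, and the protective mechanism is still a hypothesis. With working import, heat shock or another enzyme, you must determine the direction afresh.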